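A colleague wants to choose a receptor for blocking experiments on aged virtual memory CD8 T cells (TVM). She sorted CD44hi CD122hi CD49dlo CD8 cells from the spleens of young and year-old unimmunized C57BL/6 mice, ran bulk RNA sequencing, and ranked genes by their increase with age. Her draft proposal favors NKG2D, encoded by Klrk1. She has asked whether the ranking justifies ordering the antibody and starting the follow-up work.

A bulk profile from this gate averages two populations, Ly49− TVM and Ly49+ regulatory CD8 cells (Tregs), whose proportions change with age. Tregs are most abundant at roughly 10–12 months and later decline, while TVM keep rising. Aging Tregs also turn up NK receptor genes, including Klrk1. Her candidate could therefore belong mainly to cells she does not intend to study. The existing libraries describe only the mixture, so the order should wait for a new sort.

She should add anti-Ly49C/F/I/H, clone 14B11, on a dedicated channel. Since contaminating transcripts are the concern, Ly49A and Ly49G2 are worth including to catch cells that 14B11 misses. After gating live singlet CD3+ CD8β+ lymphocytes, she should take CD44hi and then CD122hi CD49dlo events. The essential change is to collect Ly49− and Ly49+ cells into separate tubes at both ages, setting the threshold against naive CD8 cells as negatives and NK cells as positives.

A fixed portion should show strong Helios enrichment in the positive fraction. Foxp3 is uninformative for these Tregs. Even then, that fraction will not be pure, because its Helios− members have no settled identity.

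For every donor, she should record the Ly49+ share, f, calculate TVM frequency as the parent gate frequency × (1 − f), and give numbers per spleen. She can then repeat the age comparison within each fraction. If Klrk1 rises in Ly49− cells, NKG2D remains a reasonable TVM candidate. If it rises only in Ly49+ cells, or in neither, she should choose again from the Ly49− ranking.

Any later knockout work needs the same separation, since TVM appear to depend on T-bet while Tregs do not. Results from other groups are not uniform, so she should first check the concern cheaply by staining NKG2D together with Ly49 at both ages.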